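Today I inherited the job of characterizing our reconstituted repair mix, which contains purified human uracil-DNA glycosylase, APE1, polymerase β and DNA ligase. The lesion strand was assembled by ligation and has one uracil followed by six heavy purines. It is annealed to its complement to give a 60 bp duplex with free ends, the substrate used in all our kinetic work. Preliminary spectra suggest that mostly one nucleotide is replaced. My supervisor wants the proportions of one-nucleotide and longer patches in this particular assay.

The free ends are the detail that matters. A short linear duplex cannot hold supercoils, whether or not ligase was used to make it. Ligation becomes a concern when it closes a plasmid into a relaxed circle and that circle is then used to judge what an extract can do. In Xenopus egg extract, doing so can conceal most patches beyond two nucleotides, and a gyrase-treated comparison is needed. I have no circle, and the duplex itself is the substrate we want to understand. Gyrase has no role here, so I can take the usual measurement at face value.

I will start by recording the spectrum of untreated substrate to confirm its mass and labeling. Then I will run the mix under our standard kinetic conditions in triplicate, with a no-enzyme control. A time course on a denaturing gel will show when the full-length strand has been restored, and resistance to fresh glycosylase and APE1 will show that the uracil is gone.

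Once repair is complete, I will purify the DNA, cut out the short labeled region and desalt it for negative-ion electrospray. I will obtain each neutral mass from charge × (m/z + 1.008).

Replacing only the uracil with thymine puts the product 14 Da above the starting fragment. Every fully ¹³C/¹⁵N-labeled purine replaced after that lowers it by about 15 Da. The two-nucleotide product will thus sit about 1 Da below unrepaired material, which is why I need the completion check. Losing all six labels means seven or more nucleotides were replaced. This mix has no dedicated activity for excising upstream, so I will describe the lengths as measured from the lesion in the 3′ direction.

I will divide each product's peak height by the combined product heights and average the replicates. If the one-nucleotide peak still dominates, I will report exactly that, listing the duplex sequence and enzyme concentrations.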